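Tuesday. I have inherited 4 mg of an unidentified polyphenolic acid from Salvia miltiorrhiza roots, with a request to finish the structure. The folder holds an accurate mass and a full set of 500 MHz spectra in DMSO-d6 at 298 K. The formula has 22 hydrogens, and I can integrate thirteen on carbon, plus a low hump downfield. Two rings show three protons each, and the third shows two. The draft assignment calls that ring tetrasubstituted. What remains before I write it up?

The draft needs all nine remaining hydrogens to be exchangeable, and nobody has shown that. Thirteen is only my minimum. These acids can have aromatic and oxymethine signals flattened into the baseline while everything else looks fine. One lost proton would make a trisubstituted ring look tetrasubstituted, and the existing HSQC could miss the same site.

My first job is therefore to put a few microlitres of D2O into that tube and overlay the spectra from before and after. I am looking for new peaks, which I will integrate against a sharp one-proton signal. Then I will calculate missing H = formula H − observed C–H − exchangeable H. I will also check for any 2 Hz splitting without a partner.

If carbons or correlations are still absent, I will run HSQC and HMBC near 328 K and take carbon shifts from the cross-peaks. Methanol-d4 or acetone-d6 is my fallback. These conditions rest on very few compounds, so I may need to adjust them. The third ring stays unassigned until the formula balances.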